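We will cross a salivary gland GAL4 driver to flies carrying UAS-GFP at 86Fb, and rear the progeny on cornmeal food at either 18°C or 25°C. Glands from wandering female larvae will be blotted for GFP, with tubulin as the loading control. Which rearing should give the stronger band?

One transgene is being read at two temperatures, and an unchanged genotype need not give an unchanged protein dose. The direction depends on the expression system. Predicting less in the cold can fail with direct expression from Ubi-p63E: MSL1 and MSL2 made that way at 86Fb are more abundant at 18°C, for unknown reasons.

This GFP, however, is driven through GAL4/UAS, which is well known to be weaker in the cold. The familiar expectation applies, and the protocol can stand.

1. Rear the crosses as drafted.
2. Collect wandering females, allowing about twice as long at 18°C.
3. Blot and normalise to tubulin, expecting more GFP at 25°C.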